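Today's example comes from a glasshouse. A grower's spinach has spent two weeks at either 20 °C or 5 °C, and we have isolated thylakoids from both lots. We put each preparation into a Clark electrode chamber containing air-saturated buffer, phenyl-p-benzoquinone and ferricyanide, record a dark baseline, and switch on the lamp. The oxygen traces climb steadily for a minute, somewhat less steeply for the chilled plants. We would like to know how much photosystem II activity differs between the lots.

The usual approach is to read the slope in air, and its flaw is that any light-driven oxygen uptake is silently deducted. That matters in pine thylakoids, especially after cold acclimation, where uptake persists despite these acceptors and you must purge with nitrogen before and just after adding the sample. But these are spinach thylakoids, which have little such uptake, so purging would change little. Go ahead in air. Subtract the dark drift from the early linear slope, multiply by chamber volume, divide by the chlorophyll added, and compare the lots.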